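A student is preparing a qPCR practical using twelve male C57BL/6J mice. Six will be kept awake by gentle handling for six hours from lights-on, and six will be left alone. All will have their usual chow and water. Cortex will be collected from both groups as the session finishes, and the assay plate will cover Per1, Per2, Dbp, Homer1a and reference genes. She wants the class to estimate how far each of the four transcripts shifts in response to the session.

**Question 1. When can freely fed sleepers be an inadequate comparison for mice kept awake?**

They can mislead when a readout might respond to feeding or weight loss and the change is to be credited to sleep itself. Handled mice can come out roughly 5% below their normal weight for that hour while barely eating more. That is known from one lab's young, singly housed males, and findings vary between labs, with intake sometimes more than doubling.

Someone studying liver metabolism should therefore check intake and weight in their own animals first. Overeating would call for matching intake or removing food from both groups. For a fall in weight, the first thing to try would be an added sleeping group fasted to the same loss, although that remedy is unproven.

**Question 2. Does this practical need those additions?**

It does not. The deciding fact is what goes on the plate. Cortical Per1, Per2, Dbp and Homer1a, sampled at the end of this protocol, respond similarly whether or not food is available, as does Cry1. Free chow is adequate for measuring their response, and extra feeding groups would use animals the question does not require. The energy cost of being awake could still contribute to the shifts, but the class is only estimating their size.

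**Question 3. How should she carry out the comparison?**

She should assign the mice at random, leave food and water in place, and collect cortex at hour six, alternating between groups to match time of day. After confirming that the reference genes are stable, the class should subtract each mouse's mean reference Ct from its target Ct to get ΔCt. The deprived group's mean ΔCt minus the control mean gives ΔΔCt. With amplification efficiencies near 100%, fold change is 2^(−ΔΔCt). Confidence intervals should be calculated on the Ct scale, with each mouse as one replicate.

She should run the two freely fed groups as planned.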